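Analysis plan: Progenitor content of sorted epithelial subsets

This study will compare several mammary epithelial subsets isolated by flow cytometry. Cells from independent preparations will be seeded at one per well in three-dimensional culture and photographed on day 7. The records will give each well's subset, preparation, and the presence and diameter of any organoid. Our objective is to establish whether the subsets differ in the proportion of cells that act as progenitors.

**Primary endpoint.** A well will count as positive if it yields epithelial colonies on replating, whatever its appearance. Photographs selectively miss subsets that make small clones, by around half for mouse luminal progenitors. This can create a false frequency difference that survives blinding and replication.

**Procedure.** After photography, all wells, including apparently empty ones, will be harvested individually and unfixed. We will apply 5 mg/ml dispase (60–90 minutes, 37°C), then 0.25% trypsin/EDTA (3–4 minutes), and dissociate by pipetting. Harvests will enter adherent culture with irradiated fibroblasts in mammary colony medium containing serum and EGF, with 10 µM Y-27632 and 5% oxygen to support basal colonies. Small and invisible clones will be plated in full, and large clones at a recorded dilution. Colonies will be counted 6–7 days later.

**Estimates.** Frequency will equal positive wells divided by assayed wells. Clonal output will equal colonies divided by the fraction plated, and will be reported separately as a median and distribution among positive clones.

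**Limited capacity.** If complete replating is impossible, we will randomly sample both visible and empty-looking wells within each subset. Frequency will then be v × a + (1 − v) × b, where v is the fraction of wells with visible structures, a is the positive proportion of those wells, and b is the positive proportion of empty-looking wells.

**Checks.** Appearance will be cross-tabulated against replating for each subset. Visual scoring will be accepted only if a is near one and b near zero in all of them. We will borrow no correction factor, because existing evidence is limited to one culture system. We will also repeat the analysis requiring several colonies, as an undivided founder could produce one.

**Interpretation.** These estimates describe potential after culture. Pre-existing activity will be assessed by direct colony assays of freshly sorted cells, and no stem cell claim will be made without transplantation.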